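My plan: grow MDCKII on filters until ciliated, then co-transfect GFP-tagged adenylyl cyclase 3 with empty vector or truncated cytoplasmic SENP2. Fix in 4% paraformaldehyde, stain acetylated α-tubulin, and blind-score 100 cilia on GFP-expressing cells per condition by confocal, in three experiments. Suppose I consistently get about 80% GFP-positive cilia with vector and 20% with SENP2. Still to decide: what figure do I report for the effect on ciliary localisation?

Let's walk through what touches these cells. Transfection reagent can stress a polarised monolayer, washing can shear cilia, paraformaldehyde can dim GFP, and filters add background. Both arms share those steps, though, and we score only surviving cilia on expressing cells. With 80% positive in the control, handling is unlikely to explain the gap.

Next, we have the second plasmid. SENP2 could lower reporter expression or shorten cilia, making the signal harder to see. That would have to push three quarters of otherwise positive cilia below detection, and nothing here suggests so large an effect. We can check cell brightness and cilium length in the same images.

Finally, GFP does not guarantee that a cell received SENP2. Co-delivered plasmids usually enter together, however, and any cells missing SENP2 would make us underestimate its effect.

We should report that SENP2 co-expression reduced GFP-positive cilia from about 80% to 20%, a drop of 60 percentage points, equivalent to a 75% relative reduction or a fourfold lower frequency. We show the three experiments individually and calculate uncertainty across them. This describes how often cilia contain detectable AC3, without measuring the amount per cilium or establishing that AC3 itself is the relevant SENP2 substrate.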